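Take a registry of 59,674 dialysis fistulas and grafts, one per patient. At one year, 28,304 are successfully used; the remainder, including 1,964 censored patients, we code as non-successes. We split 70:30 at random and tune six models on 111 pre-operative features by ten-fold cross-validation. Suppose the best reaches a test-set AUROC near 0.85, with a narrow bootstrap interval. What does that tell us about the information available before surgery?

It tells us that information recorded before surgery predicts one-year use well in this registry. Given one successful and one unsuccessful access, the model ranks them correctly about 85% of the time. The estimate comes from roughly 17,900 patients held out from tuning, with nobody contributing to both sets, and choosing among only six models adds very little optimism at that size.

We might wonder about the censored patients, since some of their accesses will have worked. However, they make up only 3.3% of the cohort and about 6% of the 31,370 non-successes. If they succeeded about as often as everyone else, we have mislabelled roughly 1,000 patients, or under 2% of the total. That is too few to reshape what the models learn. If those patients resemble other successes, their wrong labels lower the measured AUROC by roughly 0.01, which leaves our interpretation unchanged.

We can conclude that the pre-operative features carry substantial information about which accesses will be successfully used.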